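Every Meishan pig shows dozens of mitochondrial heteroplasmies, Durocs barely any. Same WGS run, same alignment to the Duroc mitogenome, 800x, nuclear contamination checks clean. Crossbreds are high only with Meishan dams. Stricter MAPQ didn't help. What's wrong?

My best bet is reference bias. Meishan mitogenomes are Asian and diverge from the European Duroc type, and the dam effect says the problem follows the mitogenome. The mechanism isn't certain, but mismatches probably cause real Meishan reads to be clipped, misaligned or lost, inflating the share from NUMTs (nuclear copies of mitochondrial DNA). If your reference includes the nuclear genome, real reads can also be lost to NUMTs that match them better. Stricter MAPQ doesn't restore lost reads, and false calls can survive high depth and even a 15% threshold.

Before comparing breeds or dropping animals, build a Meishan consensus, or assemble one with GetOrganelle. Map a few pigs of each breed to each mitogenome separately, with identical settings. Each breed looking worse on the other's sequence points to reference bias. If so, call every animal against its own consensus together with the nuclear genome, removing the old mitochondrial contig.

Check the allele fractions too. If the non-reference alleles are at 95 to 99%, you may simply be counting fixed Meishan differences with a little background from NUMTs or index hopping. Filter on minor allele fraction, starting around 3 to 5%, with support on both strands.

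For any survivors, local clusters of linked alleles suggest NUMTs, and the D-loop tandem repeat should be masked. Long-range PCR and sequencing will settle any that matter.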